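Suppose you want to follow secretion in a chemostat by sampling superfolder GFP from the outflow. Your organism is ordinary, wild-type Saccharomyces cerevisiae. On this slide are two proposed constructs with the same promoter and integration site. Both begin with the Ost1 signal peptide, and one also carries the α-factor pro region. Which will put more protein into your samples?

Fuse GFP directly to Ost1, keeping the cleavage site intact. The pro region mostly rescues this protein's posttranslational ER entry, and cotranslational Ost1 needs no rescue. Yes, the hybrid exits the ER sooner, and it does well in Pichia. In your yeast, however, Vps10 sends more of it to the vacuole, so you collect less. Labs disagree on rankings, so blot cells and medium yourself. Change the protein, even to another fluorescent one, and you should compare Ost1, the hybrid and the whole α-factor leader for yield and processing.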